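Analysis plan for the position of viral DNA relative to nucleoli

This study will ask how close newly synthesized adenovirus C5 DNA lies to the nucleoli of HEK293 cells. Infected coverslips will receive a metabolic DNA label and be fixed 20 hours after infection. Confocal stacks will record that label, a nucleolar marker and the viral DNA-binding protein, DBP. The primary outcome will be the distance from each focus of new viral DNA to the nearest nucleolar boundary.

Foci will be defined by 5-vinyl-2′-deoxyuridine (VdU) detected with acridine orange–6-methyl-tetrazine (AO-6MT). We will not adopt the ethynyl-deoxycytidine (EdC) procedure used for A549 cells. In HEK293 and HER911 cells it leaves replicating adenoviral genomes without usable signal, so there would be no viral foci from which to measure distances.

Cultures will receive 50 µM VdU during the last four hours before fixation, starting at 16 hours. After permeabilization and immunostaining, they will spend 4 hours at 37°C in PBS containing freshly diluted 50 µM AO-6MT. This intercalating dye is a fixed requirement of the protocol, as neither XFD488-6MT nor 5-TAMRA-6MT works in its place. Nucleoli will be marked with an antibody in a separate channel, because a GFP marker would overlap with acridine orange.

Each experiment will include infected coverslips that receive the dye but no VdU, and these will set the detection threshold before any distances are calculated. All foci that exceed that threshold and lie within DBP compartments will enter the analysis, with distances summarized per nucleus and then per independent infection.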